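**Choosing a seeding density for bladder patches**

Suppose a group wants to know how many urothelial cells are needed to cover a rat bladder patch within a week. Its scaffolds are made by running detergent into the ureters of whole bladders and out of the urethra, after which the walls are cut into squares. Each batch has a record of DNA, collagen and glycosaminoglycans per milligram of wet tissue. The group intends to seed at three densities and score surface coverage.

Correct the scaffold preparation before optimizing density. A bladder with only the urethra for an outlet fills during perfusion. Expect it to lose half or more of its collagen and glycosaminoglycans and to hold two to three times the DNA of a freely drained one. A density chosen on that surface may not suit a well-preserved patch.

Prepare new scaffolds with the apex cut away. Pump through both ureters at 3 ml/min, enlarging the outlet whenever fluid collects. Give 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, followed by a 24-hour water rinse. Extending SDS in the old arrangement is a poor substitute, since it sacrifices matrix for little further DNA removal.

Support for this procedure is modest, so verify that matrix content and thickness approach native values and that DAPI reveals no nuclear material. Divide wet-weight DNA by (1 − water fraction) before applying the 50 ng/mg limit, and add nuclease treatment if needed. Once an extract proves noncytotoxic, seed the three densities and choose the lowest that reliably gives full coverage.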